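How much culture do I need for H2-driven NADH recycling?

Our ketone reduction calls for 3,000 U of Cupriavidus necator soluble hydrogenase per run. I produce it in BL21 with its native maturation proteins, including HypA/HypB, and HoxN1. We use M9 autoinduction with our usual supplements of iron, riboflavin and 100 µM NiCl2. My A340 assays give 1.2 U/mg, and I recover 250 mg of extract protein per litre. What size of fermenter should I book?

Most people would multiply 1.2 by 250, get 300 U/L and book ten litres. The arithmetic is right, but your nickel dose may be suppressing the activity it depends on.

For your enzyme and medium, 1 µM generally suffices, even in strains lacking HoxN1. With that permease, 25–100 µM tends to cut activity and growth. Keep your genes, though, since abundant nickel neither recreates the permease's advantage nor fully stands in for HypA/HypB.

Test before switching, because labs do not all find the same optimum. For reasons still unclear, the IPTG-induced regulatory hydrogenase can get better up to 100 µM, permease included. Run small flasks at 0, 0.3, 1, 5, 25, 100 and 500 µM, three per level, with matched harvest and lysis. Record growth, protein recovery and specific activity, then pick the lowest level delivering the highest activity.

Now calculate litres as 3,000/(U/mg × mg protein per litre). Healthy HoxN1 extracts give around 4–7 U/mg, which would mean about two to three litres at your present recovery. Add a margin for handling losses, and confirm the activity in the fermenter.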